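Can a label decide an experiment's outcome?

The enzyme Parkin normally needs catalytic activity to collect on damaged mitochondria. A self-associating tag lets an inactive mutant collect there anyway, probably because molecules dock in groups, and catalysis then seems dispensable.

A small inhibitor of the enzyme BACE1 is much less potent when joined to Alexa647 than to Alexa488, possibly through the dyes' shape and charge. In both cases, the label changes the behaviour it should report.

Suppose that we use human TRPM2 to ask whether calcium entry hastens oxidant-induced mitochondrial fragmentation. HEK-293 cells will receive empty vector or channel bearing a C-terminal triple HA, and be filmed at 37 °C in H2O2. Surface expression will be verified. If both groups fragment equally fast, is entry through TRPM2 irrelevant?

Again, only a labelled version is tested, and its contacts may differ from the original's.

| Carrier | Addition | Tempting misreading |
|---|---|---|
| Parkin | Self-associating tag | Catalysis is unnecessary |
| Inhibitor | Alexa647 | The inhibitor is weak |
| TRPM2 | Triple HA | Calcium entry is irrelevant |

The conclusion fails because little extra calcium would enter. This tag all but silences the human channel's H2O2 response and strongly cuts ADP-ribose currents while permitting surface delivery, probably by disturbing the NUDT9H gating domain.

End the reading frame with a stop directly after one HA copy, which largely restores activity. Confirm with Fura-2 that H2O2 raises calcium above mock and near the untagged level, and then film fragmentation.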